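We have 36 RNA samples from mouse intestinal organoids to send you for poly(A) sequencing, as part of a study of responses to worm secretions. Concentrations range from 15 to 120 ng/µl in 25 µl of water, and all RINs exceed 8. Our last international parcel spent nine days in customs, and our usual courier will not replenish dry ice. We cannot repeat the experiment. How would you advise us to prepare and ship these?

We recommend drying the RNA in stabilisation tubes, such as GenTegra RNA, and shipping at ambient temperature. These protect RNA for weeks, whereas dry ice is unlikely to last nine days.

Send half of each sample and keep the rest at −80°C until you have the data. A 12 µl aliquot of your weakest sample contains 180 ng, enough for most current poly(A) kits, though please confirm our input requirement when booking so that all 36 can be prepared identically.

First, dry some spare RNA, leave it on the bench for two weeks and recheck its RIN and recovery. Then dry the real aliquots together in a vacuum concentrator without heat, following the manufacturer's instructions. Moisture is the main risk, so dry them completely and seal the capped tubes in a foil bag with desiccant.

If you cannot dry them, add 0.1 volumes of 3 M sodium acetate (pH 5.2), 20 µg of RNase-free glycogen and three volumes of ethanol. Precipitated RNA tolerates delays well, but recovery is more variable and your courier must accept ethanol.

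Ship on a Monday, with any import paperwork agreed beforehand, describing the contents as purified, non-infectious mouse RNA for research. Please email us the tracking number and each sample's concentration and volume before drying, so that we can reconstitute them correctly.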